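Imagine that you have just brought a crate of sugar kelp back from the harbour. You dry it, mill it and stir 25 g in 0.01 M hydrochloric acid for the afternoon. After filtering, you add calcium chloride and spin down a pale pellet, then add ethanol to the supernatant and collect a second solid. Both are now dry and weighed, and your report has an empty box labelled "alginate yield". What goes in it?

You cannot fill it in yet. Acid that weak frees little alginate, and calcium brings down other things, so your pellet may hold more fucose, from fucoidan, than mannuronic acid. Its weight could overstate alginate severalfold, perhaps tenfold. Evidence for that size is thin, so test your own. Wash, dry and reweigh it, hydrolyse some beside a known alginate, and measure mannuronic and guluronic acids by chromatography. Multiply their summed, recovery-corrected mass fractions by 0.907, then by pellet mass as a percentage of dry kelp. Analyse the ethanol solid too, because alginate can escape calcium.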